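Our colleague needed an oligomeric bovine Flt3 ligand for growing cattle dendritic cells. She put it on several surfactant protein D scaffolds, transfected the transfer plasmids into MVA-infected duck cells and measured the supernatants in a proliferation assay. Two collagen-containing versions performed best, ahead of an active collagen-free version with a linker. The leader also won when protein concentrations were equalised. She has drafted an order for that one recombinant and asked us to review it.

Add the collagen-free linker version to the order, and postpone selection until both viruses have produced supernatant. Her equal-concentration test shows that the leader is more potent per unit protein. It cannot show how much protein the recombinant will release. Collagen-containing SP-D fusions can be expressed poorly from a poxvirus genome despite doing well from the same cassette on a plasmid in the same cells. That loss can outweigh a real potency advantage, and her runner-up could share it.

She should infect duck cells with verified, titred stocks at matched multiplicity and harvest them simultaneously. Each supernatant, including those saved from screening, should be scored by the dilution factor supporting a fixed, submaximal level of proliferation. These samples must not be adjusted to equal protein, since that would hide the yield difference. A reducing immunoblot against the ligand can assess yield separately.

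We would approve the recombinant with consistently greater activity per volume and replication comparable to empty vector. A reversal is plausible but unproven for MVA and this ligand, which is why both deserve testing.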